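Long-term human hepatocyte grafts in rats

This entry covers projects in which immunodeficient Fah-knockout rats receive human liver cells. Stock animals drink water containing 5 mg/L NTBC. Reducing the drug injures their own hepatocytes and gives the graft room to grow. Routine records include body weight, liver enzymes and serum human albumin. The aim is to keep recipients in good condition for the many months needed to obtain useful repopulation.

1. **Set every rescue date in advance.** Weight tracks liver injury poorly in rats, so waiting for it to drop tends to rescue too late. Even reduced NTBC is lethal if left uninterrupted.
2. Calibrate each new colony in small untransplanted groups, because supporting evidence is limited. Find a dose that injures substantially while prolonging survival, then the longest repeatable phase, using survival, enzymes and fibrosis.
3. Inject retrorsine, 30 mg/kg intraperitoneally, on day −14. This stops host cells from competing with the graft.
4. **From day −7, repeat 7 days at 0.2 mg/L NTBC and 4 days at 5 mg/L.** Post the dates and arrange weekend cover, because nine-day phases can kill around half the rats.
5. Infuse 2.5 million hepatocytes on day 0 through the portal vein, which carries them directly to the liver.
6. Rescue early or apply humane endpoints for weight loss or illness. Never postpone rescue, since a rat that looks well may be badly injured.
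7. Track human albumin and confirm by staining three lobes, because engraftment varies. Expect only partial humanization at six months.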